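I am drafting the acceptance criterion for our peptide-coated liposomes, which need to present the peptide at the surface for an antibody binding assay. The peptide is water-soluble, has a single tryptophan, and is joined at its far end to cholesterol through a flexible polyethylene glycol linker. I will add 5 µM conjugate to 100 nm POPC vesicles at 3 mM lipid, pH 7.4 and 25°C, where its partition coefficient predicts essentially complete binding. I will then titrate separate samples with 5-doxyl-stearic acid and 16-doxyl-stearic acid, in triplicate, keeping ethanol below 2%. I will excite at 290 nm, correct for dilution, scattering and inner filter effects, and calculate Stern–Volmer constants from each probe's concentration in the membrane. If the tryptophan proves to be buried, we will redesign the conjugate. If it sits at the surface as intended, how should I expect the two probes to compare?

Essentially complete binding tells you that the cholesterol is in the bilayer. It does not tell you where the tryptophan is. A water-soluble peptide on a flexible polyethylene glycol tether can spend most of its time in the water beyond the headgroups, which is also where an antibody can best reach it.

Your corrections cover the main optical artefacts, and using membrane concentrations accounts for the probes partitioning differently. Ethanol below 2% should disturb the bilayer only slightly. With one conjugate per 600 lipids, crowding should be minor too. I would therefore trust the measured quenching, and concentrate on what each probe can reach.

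Doxyl quenching requires close approach. The 5-doxyl group lies among the upper acyl chains, beneath the headgroups, while the 16-doxyl group lies deeper on average. A tryptophan lodged in the interface should therefore favour the shallow probe, but one tethered in water is largely beyond both. What little quenching occurs will come from brief encounters near the surface. The 16-doxyl group can take part in those, because it is somewhat polar and sits on a mobile chain end that can bend upward. The two small constants could then be similar, or even fall in reverse order, without any burial.

That matters for your criterion. If you require clearly stronger quenching by 5-doxyl, you could reject a conjugate that presents its peptide perfectly, while accepting one whose peptide lies against the membrane and is less available. Deep burial should produce substantial quenching by 16-doxyl, usually with emission shifted to shorter wavelengths. A ratio of two constants near zero shows nothing of the kind.

Expect weak quenching by both probes, with no dependable ranking. I am fairly confident of that, although tryptophan's affinity for interfaces could give 5-doxyl an edge. Write the criterion to accept that outcome, provided the emission maximum stays near that of the free peptide in buffer, and a known membrane-inserted tryptophan peptide confirms that both probes quench in your vesicles.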